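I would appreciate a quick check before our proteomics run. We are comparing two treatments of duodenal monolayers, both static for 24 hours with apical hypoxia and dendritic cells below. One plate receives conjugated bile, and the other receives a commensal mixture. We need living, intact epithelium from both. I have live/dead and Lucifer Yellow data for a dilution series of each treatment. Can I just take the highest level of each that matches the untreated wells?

Bile and commensals can cancel each other's damage when they share a static, hypoxic chamber, which makes separate titrations unreliable for combined treatments. Your treatments go on different plates, so each series already tests what you will harvest.

Go ahead as proposed. Set limits for death and permeability from the variation among untreated hypoxic replicates, then select the highest level of each treatment that meets both. Treat failures as real, even at physiological bile concentrations, and confirm both choices in every donor before collecting protein.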